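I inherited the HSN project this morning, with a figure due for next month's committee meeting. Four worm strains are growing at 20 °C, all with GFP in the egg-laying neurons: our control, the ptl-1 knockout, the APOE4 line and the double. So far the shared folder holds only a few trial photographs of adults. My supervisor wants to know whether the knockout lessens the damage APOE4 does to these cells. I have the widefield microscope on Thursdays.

Most people would outline the cell bodies and count the missing ones. But the knockout alone makes somas look large and faint without extra bagging, and APOE4 dims GFP too. I could mistake faint cells for dead ones.

I'll concentrate on the short stretch of axon before the vulval muscles. If mid-to-late L4s go onto FUdR on Monday, I can image day 3 adults on Thursday, about 90 per strain, without larvae pushing on the neuron.

A plain ventral descent is fine, as is a thicker forward segment with one ventral corner. An additional corner, a strange 45° slant or a forward hook gets marked abnormal. I'll run chi-squared on abnormal versus normal counts and trace lengths as backup. I mustn't dismiss these as wiring errors, since they should be rare at L4. I'll check that age and day 1.

Blebs, beads and absences may or may not show up, so they get their own blinded column, with DIC to confirm missing somas.

This scoring comes from just one lab. I'll trust each column only if it follows bagging in siblings kept off FUdR.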